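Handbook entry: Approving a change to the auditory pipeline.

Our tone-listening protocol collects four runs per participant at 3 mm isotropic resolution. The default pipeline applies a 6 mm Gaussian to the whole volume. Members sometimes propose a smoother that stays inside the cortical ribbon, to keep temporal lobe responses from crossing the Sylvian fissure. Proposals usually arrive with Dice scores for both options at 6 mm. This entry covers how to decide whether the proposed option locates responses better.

Equal-width scores cannot settle this. Cutting connections leaves fewer voxels to average, even when FWHM is verified, so the ribbon smoother is also the weaker smoother. The baseline in step 1 and the control in step 4 matter most.

1. Process the test runs unsmoothed, then with each option at 3, 6, 9 and 12 mm. Without the baseline, you cannot tell improvement from lesser harm.

2. Make the reference from other runs. Noise shared with an unsmoothed reference tends to flatter light smoothing.

3. Measure how much each setting averages. Feed repeated unit-variance white noise volumes through each participant's actual grid and graph, with all interpolation steps, because these also smooth. For each gray matter voxel, take the variance over repeats and compute the effective voxel count, N = 1/variance. For weights summing to one, this is 1/Σw².

4. For each ribbon setting, add a narrower Gaussian with the same median N. This shows what equally gentle smoothing achieves with no anatomical information.

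5. Compare residual variance for each pair in the listening data. The match rests on theory and is only approximate for spatially correlated noise.

6. Graph Dice, correlation and absolute error as functions of N. Credit anatomy only for an advantage at the same N, because a common curve needs no explanation beyond averaging. Where neither option beats the baseline, write that one reduced agreement less.

7. Report run-to-run reliability and the gray matter fraction of active voxels on their own. Neither establishes accuracy. If spread across the fissure is the concern, measure that too.

A proposal lacking these controls may state only that agreement was better at equal FWHM and that weaker smoothing may be responsible. Constraints can bring real benefits, probably most with small voxels, but how much of their usual advantage comes from lighter averaging is unknown.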